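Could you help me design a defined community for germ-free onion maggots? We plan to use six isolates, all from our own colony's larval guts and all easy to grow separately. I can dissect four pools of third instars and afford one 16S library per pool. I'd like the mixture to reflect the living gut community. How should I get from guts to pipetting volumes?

The usual fear is that cultured strains won't suit the host, but yours come from the very colony they will return to.

I'd think harder about the step where a sequencing signal becomes a number of cells. That conversion is faithful only if each kind of cell gives about the same signal. Otherwise, strong signallers are dispensed in excess. Wanting the living community may draw you to RNA, yet rRNA per cell varies with taxon and growth state. An RNA profile can inflate the leading genus, shrink the rest, or put a different genus first. In onion maggots, strains that support larvae in DNA-based ratios can give worse survival than no bacteria in RNA-based ones, so you might discard six good isolates.

Make your libraries from DNA, extracted with a bead-beating soil kit, and amplify V3–V4. Divide each member's mean abundance by the sum for all six, adding members if this lifts the leader far above its surveyed range. Bring the cultures to equal viable density in nutrient-free buffer, and use those shares as volumes. Findings differ between labs, so check survival and weight against both natural-community and germ-free dishes before adopting the recipe.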